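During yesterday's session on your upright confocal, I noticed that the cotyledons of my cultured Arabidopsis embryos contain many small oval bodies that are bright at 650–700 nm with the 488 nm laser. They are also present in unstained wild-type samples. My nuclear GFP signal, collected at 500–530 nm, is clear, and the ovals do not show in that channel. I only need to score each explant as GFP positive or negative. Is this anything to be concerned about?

No, those ovals are almost certainly chloroplasts, which are normal in embryo cotyledons. Chlorophyll is excited by the 488 nm laser and emits strongly at around 680 nm, which explains why you also see them in unstained wild type. Your 500–530 nm window excludes that emission, so you can carry on scoring as you are.

A few habits will keep the calls consistent:

- Set the laser power and gain using a known positive and a wild-type explant of the same age, then keep them fixed.
- Call an explant positive when it shows distinct nuclei in the GFP channel above the wild-type background. Judge this with the red channel hidden, since bright chloroplasts can distract from weak nuclei in an overlay.
- Focus through the tissue before calling a negative, because expression can be patchy and signal fades with depth.
- Disregard any diffuse green glow at cut or browned edges, where damaged cells often autofluoresce.

The chlorophyll channel is worth keeping, as it helps you find the explant and shows that a negative sample was in focus. If it saturates, just lower the gain on that detector, which will leave your GFP signal unchanged.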